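An amyloid researcher would naturally assume that any activity abolished by an inhibitor of cluster formation on fibrils came from clusters made there. Yet the chaperone BRICHOS, which blocks that route, also disarms clusters already formed from free protein. Their membrane-damaging activity vanishes too, and is booked to the wrong pathway.

In general, a loss identifies its source only if you know how widely the treatment acts. Apply this when approving knockdown plans such as the following.

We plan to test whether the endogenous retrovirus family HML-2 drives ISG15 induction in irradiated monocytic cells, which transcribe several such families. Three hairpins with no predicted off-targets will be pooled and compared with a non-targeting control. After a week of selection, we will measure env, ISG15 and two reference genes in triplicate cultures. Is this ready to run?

The plan equates what disappears with what was targeted, so any second source suppressed along the way will be miscounted. The pool takes the place of BRICHOS, and RNA from other families that of the clusters made by another route. Their loss would overstate HML-2's contribution. Here, though, the extra effect would show up as lower expression, so RNA is what to check.

Hairpins against HML-2 can reduce distant families, possibly through interferon or NF-κB feedback. Support for this is narrow, so test it before proceeding:

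1. Choose about five expressed families regardless of sequence similarity. Lacking expression data, begin with HERV9NC, HERV4 and HERVK3.
2. Confirm that their primers cannot amplify HML-2.
3. Assay them beside env for each hairpin, resting and irradiated, with no-reverse-transcriptase controls.
4. Calculate remaining fractions as 2^(−ΔΔCt), with confidence intervals.
5. If others fall, attribute the phenotype to several families. If meaningful drops are excluded, claim specificity among those tested.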